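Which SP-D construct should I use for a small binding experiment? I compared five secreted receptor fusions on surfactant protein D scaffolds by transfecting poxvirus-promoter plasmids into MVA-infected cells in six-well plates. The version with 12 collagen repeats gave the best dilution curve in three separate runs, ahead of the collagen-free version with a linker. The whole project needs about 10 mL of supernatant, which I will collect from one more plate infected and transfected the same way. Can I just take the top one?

A supernatant's activity is roughly the amount of protein per volume multiplied by how well each unit of that protein works. A ranking of supernatants therefore belongs to the way they were made, and can change if the production method alters the yields unequally.

That becomes a concern when a screen like yours is used to choose an insert for a recombinant poxvirus. Once expressed from the genome, collagen-containing SP-D fusions can be made poorly and fall behind a collagen-free design with a linker, even with the same cassette and cells. Support for this is thin and does not yet extend to MVA. Still, someone making a recombinant would be wise to build both and judge by what those viruses secrete.

You are collecting your material from another infected, transfected plate. The gene is supplied on the same plasmid, so your three runs have tested your actual production process. Yes, take the top one, and proceed normally.

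1. Confirm that you ranked the curves by the dilution factor giving the same unsaturated signal, since plateau readings hide differences.
2. Use a sequence-verified preparation of the 12-repeat plasmid, preferably the one you already tested.
3. Keep cell density, multiplicity of infection, DNA amount and harvest time as before. Include an infected well with empty plasmid as your negative control.
4. Collect and clarify the supernatant, handling it under your usual rules for MVA-containing material. Pool the fusion wells and store aliquots.
5. Titrate one aliquot beside a saved sample from an earlier run, and set your working dilution from that curve.

You do not need a parallel collagen-free batch or any recombinant viruses. They would guard against a change in expression that your project never makes.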